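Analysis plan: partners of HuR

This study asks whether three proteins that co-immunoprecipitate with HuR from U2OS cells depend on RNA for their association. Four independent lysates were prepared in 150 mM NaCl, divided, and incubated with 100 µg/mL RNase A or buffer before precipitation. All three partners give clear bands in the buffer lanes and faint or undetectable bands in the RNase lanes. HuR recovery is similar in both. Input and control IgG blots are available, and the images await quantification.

The primary analysis will compare each digested sample with its own buffer control, using retention = (partner/HuR with RNase) ÷ (partner/HuR without RNase). The existing 150 mM samples are sufficient for this purpose.

Further conditions are needed when a partner stays bound after digestion. Compact mRNA-protein particles can apparently shield their RNA at ordinary salt, so resistance is interpreted only after digestion at 450 and 600 mM NaCl, each with an undigested control. Here all three partners are already released at 150 mM. The enzyme evidently reached the RNA that matters, and no higher-salt digests will be performed.

The analysis will proceed as follows.

1. Bands will be measured on unsaturated exposures, with the same background subtraction for every lane. Paired samples will be compared on the same membrane.
2. Each partner's signal in the buffer lane will be checked against control IgG to confirm specific recovery.
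3. Inputs will be inspected to confirm that both halves of each lysate contained comparable amounts of intact partner protein.
4. Each partner signal will be divided by the HuR signal in its lane, which corrects for small differences in bait recovery. Retention will then be calculated separately for each lysate.
5. Undetectable bands will be reported as upper bounds based on the detection limit.
6. All four retention values will be plotted for each partner, with a mean and standard deviation where the bands are quantifiable. The independent lysate will be the unit of replication.

Partners that pass these checks and show consistently low retention will be reported as associated with HuR through accessible RNA. A faint residual band will not be taken as evidence of a separate protein-bound population. The conclusion will apply to association in these extracts, and will not exclude protein contacts that need RNA to remain stable.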